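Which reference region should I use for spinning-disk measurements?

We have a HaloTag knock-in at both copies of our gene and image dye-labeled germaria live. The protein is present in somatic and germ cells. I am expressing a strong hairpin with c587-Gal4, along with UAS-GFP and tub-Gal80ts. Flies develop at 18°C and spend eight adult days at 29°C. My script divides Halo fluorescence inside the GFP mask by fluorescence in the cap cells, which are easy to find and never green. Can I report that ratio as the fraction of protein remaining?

Best answer: Change the denominator, because the cap cells may be losing your protein too. A little Gal4 activity can supply an effective dose of hairpin without producing visible GFP. With c587 and a strong hairpin, expect depletion in escort cells, early follicle cells and cap cells, even when warming starts in adulthood. Reading out a tag on a spinning disk does not change this. Dividing by a depleted reference makes the knockdown look weaker and hides part of its territory.

I would set up the analysis this way.

1. Prepare knock-in flies with the same driver and Gal80ts but a control hairpin. Match the temperature schedule, dye labeling and acquisition settings.

2. Segment cells without using the GFP mask. Use an independent nuclear or membrane label, together with position and shape, to distinguish cap, escort, early follicle, terminal filament and germ cells.

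3. For each type, calculate fraction remaining = (knockdown intensity − background) / (control intensity − background). Compare cap cells with cap cells, since their starting level may be lower than that of escort cells.

4. Use germ cells to check labeling consistency. They express your target and should be unaffected. The terminal filament presumably retains protein, but treat that as unverified until you measure it.

5. Image some flies before the shift to detect existing depletion, and repeat the measurements with an independent hairpin.

Gal80ts can limit knockdown in larval somatic precursors, where c587 is broadly active, but it will not block weak adult activity at 29°C. The evidence for cap cell depletion is qualitative, covers few proteins and comes from flies without Gal80ts, so your own images must settle its extent. A stable protein might be spared. Report a value for every cell type, and consider all depleted types when interpreting a phenotype.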